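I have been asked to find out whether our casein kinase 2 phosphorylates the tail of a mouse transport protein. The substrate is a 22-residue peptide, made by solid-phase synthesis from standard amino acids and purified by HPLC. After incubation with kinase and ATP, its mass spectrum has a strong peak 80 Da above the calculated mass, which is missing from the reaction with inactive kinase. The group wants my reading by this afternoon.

Could the phosphate predate the reaction? That would be a concern with a substrate expressed in E. coli, whose own kinases can modify serine, threonine and tyrosine in a foreign protein. I would then need a measured baseline from that preparation, even after phosphatase treatment. But this peptide was assembled chemically from unmodified amino acids and has never been inside a cell. The usual reading holds: the extra 80 Da matches one phosphate, and the inactive control ties it to kinase activity. I will report that the kinase phosphorylates this peptide in vitro.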